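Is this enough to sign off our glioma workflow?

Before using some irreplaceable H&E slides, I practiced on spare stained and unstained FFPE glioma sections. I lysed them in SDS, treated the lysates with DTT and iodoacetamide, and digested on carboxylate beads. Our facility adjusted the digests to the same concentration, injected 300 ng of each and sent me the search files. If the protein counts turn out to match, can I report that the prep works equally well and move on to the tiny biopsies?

**Best answer:** A report based on those counts could approve a prep that sacrifices most of your sample. Injecting 300 ng from every tube erases differences in how much each contained, so identifications can match even when stained tissue yields up to 80% less. A tiny biopsy might not provide one full injection.

Your sequence invites that loss, because DTT and iodoacetamide went straight into H&E lysate. Eosin is the probable reason. Instead, capture the untreated protein on the SP3 beads at about 70% acetonitrile, and wash with 70% ethanol twice and acetonitrile once. Resuspend in ammonium bicarbonate, give it 45 minutes with 10 mM DTT at 50 °C, cool, and give it 45 minutes with 20 mM iodoacetamide at 22 °C in the dark. Then digest and clean the peptides.

Ask the facility for the original concentrations and volumes. As this advice rests on little published work, also test both sequences on adjacent sections from several patients. Using fluorometric totals from equal tissue amounts, calculate stained yield divided by unstained yield. Sign off when that is near one, missed cleavages are comparable and profiles group by patient.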